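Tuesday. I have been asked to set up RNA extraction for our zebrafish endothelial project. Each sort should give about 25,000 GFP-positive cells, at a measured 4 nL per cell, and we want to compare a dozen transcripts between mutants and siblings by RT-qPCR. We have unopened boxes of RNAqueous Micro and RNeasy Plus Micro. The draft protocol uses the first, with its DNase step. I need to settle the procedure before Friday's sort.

Sorted cells bring their genomes with them, and any DNA that survives extraction can be counted as transcript. I can't take the bundled DNase as proof of removal. RNAqueous can leave DNA even after a second digest, while the RNeasy gDNA Eliminator column generally leaves only traces at low input. I'll use RNeasy, sorting my 100 µL straight into 350 µL of lysis buffer.

That ranking comes from limited work on whole embryos, so I need a pilot on our cells. I'll do about five extractions with the column and five without, then give half of each eluate a Heat&Run digest.

A blank reference-gene control could hide residue. I'll therefore run 2 ng without reverse transcription against both a multicopy repeat and a gene whose primers amplify genomic DNA, plus water controls. For each assay, 2^(Cq untreated − Cq treated) approximates the fraction left. If only the repeat comes up faintly, I can skip further digestion. If the gene appears too, I'll digest and retest. Then I'll check yield and integrity.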